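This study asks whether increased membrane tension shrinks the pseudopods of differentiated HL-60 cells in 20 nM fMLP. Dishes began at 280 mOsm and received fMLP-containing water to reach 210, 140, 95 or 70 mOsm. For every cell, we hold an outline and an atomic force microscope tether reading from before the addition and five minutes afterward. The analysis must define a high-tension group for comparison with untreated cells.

Cells buffer moderate swelling, so tension does not scale with added water. Stimulated HL-60 cells can retain their tether force and polarity at 140 mOsm, with higher force and depolarization expected at 70 mOsm. We will therefore subtract each cell's initial force from its final force and estimate the mean change and confidence interval per dose. The mildest dose giving a reproducible increase will define the high-tension group. Because evidence for this buffering is sparse and varies between laboratories, the analyst must test every dose, including 140 mOsm, without presuming the outcome.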